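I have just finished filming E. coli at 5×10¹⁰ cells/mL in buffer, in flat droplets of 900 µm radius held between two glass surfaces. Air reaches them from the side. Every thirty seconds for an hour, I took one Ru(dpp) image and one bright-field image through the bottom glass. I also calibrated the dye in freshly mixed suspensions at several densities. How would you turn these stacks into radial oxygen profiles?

A dim pixel in these movies can mean either more oxygen or more cells lying between the dye and the objective. At your density, oxygen penetrates roughly 400 µm, well short of the centre. Expect cells there to stop swimming and sink, making the most depleted region look aerated. Your mixed suspensions contain no such sediment, so their density correction will not reliably remove the error.

Start with the bright-field stack. Trace the dense core separately at every time point, since it can appear within minutes and later erode. Confirm at high magnification that its cells are still, using a fresh droplet if necessary. Exclude that area from conversion and label it "inferred anoxic". Frames without a core need no mask.

In the swimming shell, average background-subtracted intensity by distance from the edge, then divide by the air-saturated value to obtain F. With F₀ the equivalent ratio for your anoxic standard, linear quenching gives c/c_sat = (F₀/F − 1)/(F₀ − 1). Flag the crowded rim, which may also scatter light, and check that each profile approaches zero where the mask begins.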